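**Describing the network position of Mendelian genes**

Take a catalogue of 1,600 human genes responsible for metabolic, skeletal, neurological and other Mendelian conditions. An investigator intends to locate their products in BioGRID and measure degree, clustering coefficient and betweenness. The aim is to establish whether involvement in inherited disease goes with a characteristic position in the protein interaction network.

Random controls alone cannot answer this question. Disease genes favor certain functions, some with distinctive network positions of their own. Controls matched for function narrow most differences and can reverse one, although many remain significant.

Remove self-interactions and proteins with degree above 500. Take Gene Ontology biological process annotations, omitting IEA and IPI evidence, and retain terms with at least 500 genes whose children each have fewer than 500. Analyze only annotated genes.

Draw a non-disease set equal in size to the disease set. Propose random single-gene swaps with the non-disease pool, accepting those that lower Σ(control count − disease count)², summed over terms. Stop at zero or 100,000 steps. Swapping is needed because each gene carries several annotations.

Build 1,000 matched and 1,000 random sets, and inspect match quality and overlap. Calculate empirical p-values at each measure's three quartiles, noting which differences shrink, reverse or persist. Expect betweenness to remain high. Present both comparisons, and describe as disease-associated only the differences found against the matched sets.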